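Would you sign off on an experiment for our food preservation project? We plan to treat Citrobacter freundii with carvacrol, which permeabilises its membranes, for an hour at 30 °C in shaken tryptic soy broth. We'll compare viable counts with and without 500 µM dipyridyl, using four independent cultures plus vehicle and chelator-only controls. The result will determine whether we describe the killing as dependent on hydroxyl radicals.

I notice that adding a suppressor is being treated as equivalent to achieving suppression. Those can come apart when cells are coping with a second insult, and testing each ingredient separately won't expose the gap. If dipyridyl fails to quiet radicals in carvacrol-treated cells, or harms those cells in another way, you'd see too little protection and might label the killing radical-independent without grounds.

In E. coli, dipyridyl that has no effect on counts alone can heighten a membrane-active compound's radical signal, DNA damage and lethality. That rests on a single compound and strain, and results from other labs differ: it can protect Salmonella against eugenol, for example. For Citrobacter and carvacrol I have only a suspicion, but I'd want it tested before signing.

Add a 250 µM dose, and stain every condition with the radical probe HPF for flow cytometry, keeping unstained controls. If the chelator is doing its job, co-treated cells should be dimmer than those given carvacrol alone. If they are as bright or brighter, absent rescue settles nothing.

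Since Citrobacter grows without oxygen, also compare killing and HPF in air and anaerobically, without dipyridyl. Grow the starters anaerobically, purge the medium before adding carvacrol, and make sure an obligate aerobe can't grow. If killing holds up there, you can say that reactive oxygen isn't required.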